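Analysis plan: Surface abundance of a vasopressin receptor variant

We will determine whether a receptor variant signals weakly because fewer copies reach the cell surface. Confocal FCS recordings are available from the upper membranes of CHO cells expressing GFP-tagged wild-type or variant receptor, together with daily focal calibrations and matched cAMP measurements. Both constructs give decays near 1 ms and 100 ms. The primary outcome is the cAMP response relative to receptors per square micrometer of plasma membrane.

Rationale. The focus also samples receptor on internal membranes. Fitting its millisecond decay as blinking would count retained receptor as surface receptor, making a delivery defect resemble a signaling defect.

Model. We will fit

G(τ) = (1/N)[1 − T + T·exp(−τ/τT)][(1 − f)/(1 + τ/τ2D) + f/((1 + τ/τ3D)√(1 + τ/(s²τ3D)))] + G∞,

where N denotes apparent number, T dark fraction, f fast amplitude share and G∞ baseline. Calibration will fix the aspect ratio s and lateral radius w₀. We will start τT at 5–10 µs and constrain it well below τ3D.

Validation. Because the assignment is unconfirmed for this receptor, fresh cells expressing each construct will be measured at normal and doubled pinhole diameters before batch fitting. A fast time that fails to lengthen will be treated as photophysics. Moving the focus inward should increase f without altering either diffusion coefficient.

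Outcome. Responses will be normalized to apparent surface density, (1 − f)N/(πw₀²). This estimate assumes equal brightness in both pools, so we will cross-check the difference between constructs by surface-only labeling where feasible.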